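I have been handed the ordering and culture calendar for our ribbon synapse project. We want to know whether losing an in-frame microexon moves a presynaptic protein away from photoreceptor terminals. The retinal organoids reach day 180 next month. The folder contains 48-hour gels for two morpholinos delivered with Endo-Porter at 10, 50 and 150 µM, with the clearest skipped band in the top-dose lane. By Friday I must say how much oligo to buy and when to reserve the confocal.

It is tempting to buy for 150 µM and image that same week. But toxicity tends to rise from about 25 µM, and sick terminals would tell me nothing. Those gels also understate what 10 µM can do. In tissue this mature, skipping may grow to around a third over four weeks from one application, and pass half with weekly applications. What I mainly need to budget is a month of culture.

I will use the existing gels to choose between the oligos, checking that both acceptor and donor sites were covered. Then I will check lactate dehydrogenase release on spare organoids and take 10 µM if it is tolerated.

I need single-dose and weekly arms, each paired with control oligo. At 1 mL per well, a dose uses 10 nmol, so I should allow 10 nmol per single-dose well and up to 40 nmol per weekly well. I will write down every medium change, because that sets how long the oligo is available.

RNA harvests go on days 7, 14, 21 and 28, with controls each time because inclusion drifts with development. My readout is 100 × skipped / (skipped + full-length). I will cross-check it by quantitative PCR, where loss of the exon-containing form should be similar if inclusion starts near complete and total transcript stays level.

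The confocal booking goes after day 28. I also want reserve organoids and oligo. If the last harvest is highest, I have not found the peak, and if it is too low, I will continue dosing before considering a higher concentration.

Dimmer terminals could simply mean less protein, even with normal mRNA. I therefore need total transcript measurements, a blot and an all-isoform knockdown for comparison.

I am relying on sparse evidence that ends at one month, so I will keep the booking movable until I see our curve.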